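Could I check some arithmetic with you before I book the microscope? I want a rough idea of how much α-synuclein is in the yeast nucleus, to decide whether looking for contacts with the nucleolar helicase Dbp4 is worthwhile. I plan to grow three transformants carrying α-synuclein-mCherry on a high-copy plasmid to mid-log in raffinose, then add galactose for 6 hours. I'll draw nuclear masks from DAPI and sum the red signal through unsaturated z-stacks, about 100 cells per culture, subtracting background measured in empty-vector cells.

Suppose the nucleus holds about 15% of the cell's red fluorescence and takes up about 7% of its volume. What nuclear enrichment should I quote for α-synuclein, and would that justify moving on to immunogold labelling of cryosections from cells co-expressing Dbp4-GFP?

Dividing 15% by 7% gives 2.1 times the whole-cell average concentration. Against the rest of the cell, the ratio is (15/7)/(85/93), or about 2.3.

My first question is whether that signal is intact fusion, since clipped mCherry enters nuclei freely. However, free tag should equilibrate rather than accumulate. If roughly 70% of the cell is accessible to it, even complete cleavage would put only about 10% in the nucleus. It could contribute, but is unlikely to explain all 15%. The same excluded volume, much of it vacuole, means your enrichment over actual cytosol may be nearer 1.5-fold.

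The masks also matter. Blur from nearby inclusions can add signal, while DAPI tends to miss the nucleolus. Blur would have to supply over half your nuclear signal to erase the enrichment, which should be apparent as bright foci at the mask edges.

I would quote roughly twofold nuclear enrichment of α-synuclein-mCherry fluorescence over the whole-cell average. That justifies trying immunogold, once an anti-mCherry blot confirms mostly full-length protein. Use an antibody against α-synuclein itself on the sections, and remember that neighbouring gold particles show proximity within tens of nanometres, rather than direct contact with Dbp4.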